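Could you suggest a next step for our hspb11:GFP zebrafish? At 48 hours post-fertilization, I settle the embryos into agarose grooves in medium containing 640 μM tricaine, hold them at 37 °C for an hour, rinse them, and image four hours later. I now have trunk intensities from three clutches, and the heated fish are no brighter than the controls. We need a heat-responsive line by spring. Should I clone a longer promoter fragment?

Flat readings like these arise when embryos are anesthetized while warm. This reporter apparently senses the extra contractions that heating provokes, and tricaine stops them, so rinsing afterward comes too late.

Before cloning, split a clutch into heated and unheated groups, each with and without tricaine, using 20–30 embryos apiece. Leave the drug-free groups free to move until imaging, 4–5 hours after heating. Within each anesthetic condition, divide mean heated fluorescence by mean control fluorescence. If only the drug-free ratio clearly exceeds one, your promoter works. From then on, anesthetize only at the microscope.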